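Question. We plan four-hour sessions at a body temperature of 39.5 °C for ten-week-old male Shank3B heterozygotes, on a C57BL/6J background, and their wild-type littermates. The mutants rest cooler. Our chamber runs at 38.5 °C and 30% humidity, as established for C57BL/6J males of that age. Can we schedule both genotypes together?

Best answer. You are extending one group's setting to another, which misleads when the groups differ in the relationship it encodes. Here that is how far the body settles above the air. C58/J mice, for example, pass 40 °C in a 38.5 °C chamber and need about five degrees less. Sharing a session with them would confound strain with heat dose.

Your mutants, however, are known to settle one degree above the chamber, just like their background strain. Resting cooler doesn't change that. Run them together at 38.5 °C, balancing genotypes across days and cage positions. Keep your routine temperature readings, saline and stepped cooling, and don't budget any sessions for finding a separate setting.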